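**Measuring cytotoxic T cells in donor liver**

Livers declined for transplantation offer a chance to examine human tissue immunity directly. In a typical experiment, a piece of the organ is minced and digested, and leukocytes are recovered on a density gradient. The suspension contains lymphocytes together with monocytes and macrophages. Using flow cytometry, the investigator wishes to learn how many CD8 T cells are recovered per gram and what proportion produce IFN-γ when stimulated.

Although CD14 is a convenient exclusion marker in blood, liver work requires it in a separate channel. Some individual hepatic CD8 T cells appear to acquire the protein from myeloid cells, and they are particularly potent cytokine producers. Excluding them commonly costs just under a tenth of the count, and sometimes close to half.

After Fc blocking, gate on lymphocyte scatter, strict singlets, viability and CD45. Remove CD19-positive events and select CD3-positive CD8-positive cells. Examine CD14 last, against a fluorescence-minus-one control. Similar size, CD45 and T-cell receptor staining in both subsets argues against doublets.

Let f be the CD14-positive fraction, p its responding proportion, and q the responding proportion of the remainder. The whole population responds at fp + (1 − f)q, whereas a dump reports only q. If, hypothetically, f is 0.3, p is 0.6 and q is 0.2, a response of 32% would read as 20%.

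Laboratories do not agree on the subset's abundance. Determine f in freshly stained cells from every donor, and present the total with both subsets.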